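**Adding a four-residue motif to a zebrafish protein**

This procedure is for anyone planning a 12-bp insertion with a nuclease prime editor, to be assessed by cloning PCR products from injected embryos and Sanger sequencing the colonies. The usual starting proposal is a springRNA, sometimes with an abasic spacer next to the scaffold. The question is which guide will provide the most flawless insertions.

1. **Design a pegRNA with a 13–14 nt homology arm and a 10–13 nt primer-binding site.** This matters most, as it gives several times more exact insertions than a springRNA. The arm is thought to align the second junction, though the gain justifies it under any mechanism.
2. **Skip the spacer when you need more correct alleles.** It lowers scaffold incorporation without measurably raising exact insertion.
3. **Try ribonucleoprotein first.** Yield at 12 bp can be far below that at 3 bp, even with an arm, and this is the delivery to start with.
4. **Inject a matched springRNA too.** Sampling about ten embryos separately per guide checks the advantage at your locus.
5. **Pick colonies without prescreening for edits.** Unedited clones belong in the denominator. If exact clones are too rare to compare, deep-sequence the amplicons.
6. **Divide exact clones by all sequenced clones.** Dividing by edited clones rewards a guide simply for making fewer faulty products. Count scaffold-bearing clones as failures, and take the guide with the highest overall exact fraction into production.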